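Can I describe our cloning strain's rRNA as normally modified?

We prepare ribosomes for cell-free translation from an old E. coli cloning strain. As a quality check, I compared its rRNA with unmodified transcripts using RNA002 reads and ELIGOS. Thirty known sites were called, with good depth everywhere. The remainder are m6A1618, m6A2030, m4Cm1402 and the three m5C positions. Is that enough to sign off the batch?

Most people would first blame nanopore's weak response to these methylations, but detectability belongs to the individual site. In wild type, your workflow normally misses m6A1618, m4Cm1402 and all three m5C positions, yet finds m6A2030. Your missing A2030 call therefore suggests reduced RlmJ methylation, while the other five remain undetermined.

Experience varies between labs, so run wild type identically and check within five nucleotides of A2030. If only wild type shows excess errors there, confirm the deficit with a site-specific assay such as SELECT before describing the batch.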